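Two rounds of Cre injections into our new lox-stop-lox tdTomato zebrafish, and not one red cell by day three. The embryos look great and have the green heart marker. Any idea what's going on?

My first suspect is inactive or too little Cre, especially if both rounds used the same batch. However, the green heart only shows that the transgene is present, so your new line might also be unable to express tdTomato.

PCR across the stop cassette in injected and uninjected carriers should separate these. If there's no excision band, inject fresh Cre into the cell at the one-cell stage (25 to 50 pg if mRNA), ideally alongside a proven reporter. If you're using TAT-Cre protein, start around 1 ng, since it isn't replenished and mRNA-sized doses can give no red at all. If only the proven line switches, sequence your lox sites.

If excision has occurred, suspect a silenced insertion or construct fault. Check your red filters and that the promoter is active by day three, then sequence the cassette and try other founders. Keep those founders until one family has switched.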